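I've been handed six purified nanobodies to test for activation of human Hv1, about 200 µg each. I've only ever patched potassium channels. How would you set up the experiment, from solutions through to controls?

Record whole-cell from HEK293T cells modestly expressing Hv1. Keep EGTA and EDTA out of the screening bath, since in these cells they can shift activation far enough negative to hide an activator. Use about 75 mM NMDG methanesulfonate and 2 mM MgCl2 on both sides, with 100 mM HEPES outside (pH 7.5) and 100 mM Bis-Tris plus 1 mM EGTA inside (pH 6.5), near 300 mOsm.

Hold at -80 mV and step just above threshold for two seconds every 15 seconds. Once stable, apply 1 µM nanobody, exchanged into bath solution. You have roughly 13 mL each at that concentration, so perfuse locally and retry negatives at 10 µM.

Compare activation curves before, during and after in five cells each, checking tail reversal for pH drift. Controls are an irrelevant, identically tagged nanobody, untransfected cells, pH 8.0 for activation, and 100 µM zinc for block. His tags can mimic activation by scavenging inhibitory zinc, so confirm hits with the less zinc-sensitive H140A mutant and a binding assay.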